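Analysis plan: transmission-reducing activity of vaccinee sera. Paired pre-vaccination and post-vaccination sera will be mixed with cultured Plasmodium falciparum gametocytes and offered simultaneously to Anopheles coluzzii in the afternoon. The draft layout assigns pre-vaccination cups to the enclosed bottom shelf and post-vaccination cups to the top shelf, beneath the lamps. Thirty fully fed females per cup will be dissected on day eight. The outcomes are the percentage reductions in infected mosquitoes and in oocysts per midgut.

The layout will be amended to equalise light exposure. Mosquitoes kept dark around feeding become infected more often and more heavily, so the draft could overstate vaccine activity. Simultaneous feeding and selection for engorgement cannot be trusted to remove this bias.

Each serum pair will share a shelf. All cups will be darkened three hours before feeding, covered with foil throughout, and boxed identically for about 18 hours before 12:12 lighting resumes. Because support comes from a single colony, we will measure the lighting effect locally by splitting control cohorts between dark and lit cups.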